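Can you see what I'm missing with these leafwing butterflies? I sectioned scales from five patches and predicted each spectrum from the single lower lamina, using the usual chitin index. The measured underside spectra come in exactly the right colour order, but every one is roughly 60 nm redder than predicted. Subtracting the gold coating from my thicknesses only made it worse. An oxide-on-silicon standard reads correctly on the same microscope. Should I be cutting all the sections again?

Don't recut yet. Nymphalid laminae can reflect as though they were about 20 to 25 nm thicker than their sections, putting peaks and dips 40 to 80 nm to the red of the ideal film. Your consistent 60 nm shift fits that, and new sections would probably repeat it. The cause is unknown and it doesn't appear on every setup, so check it on your own data.

Keep subtracting the gold, as that correction is legitimate. Then fit one added thickness or one wavelength offset on four patches and predict the fifth, leaving each out in turn. If that works, use it and report it as an empirical calibration alongside your measured thicknesses.

If the offsets are erratic or the fifth patch misses, I'd check these in order.

1. Your SEM thicknesses may read low, since the oxide spectrum only validates the optical side. Viewing a cut face 30° off square loses 13%, though 5° is negligible, so reimage a few existing sections at several tilts and take the maximum. Also cleave a spare piece of the standard and measure its oxide in the SEM to check calibration and edge picking.
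2. Pigment may be raising the index above 1.56, which is plausible in brown leafwings. Look at scales in transmission under immersion oil. If darker ones have larger errors, fit a complex index, though pigment alone is unlikely to explain the whole shift.
3. The lamina may be shrinking under vacuum or the beam. Compare a quick, low-dose image of a fresh area with a later one.

If the shapes still disagree, measure a lamina with its upper layer peeled away on tape.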